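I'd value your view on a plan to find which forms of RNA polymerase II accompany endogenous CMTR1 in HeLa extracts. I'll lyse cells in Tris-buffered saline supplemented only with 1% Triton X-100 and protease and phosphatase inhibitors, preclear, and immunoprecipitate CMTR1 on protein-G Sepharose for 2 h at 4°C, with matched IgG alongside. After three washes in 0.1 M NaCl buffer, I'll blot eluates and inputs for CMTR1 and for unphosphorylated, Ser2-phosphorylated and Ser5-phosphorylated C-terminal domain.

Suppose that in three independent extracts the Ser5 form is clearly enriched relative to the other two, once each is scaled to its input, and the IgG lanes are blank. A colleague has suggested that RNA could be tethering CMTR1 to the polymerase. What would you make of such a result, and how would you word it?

I'd start with what RNA tethering would require. The lysate has no nuclease, so nascent transcripts could survive, and CMTR1 acts on their caps just when the polymerase is rich in Ser5 phosphorylation. A bridge could therefore favour that form, and blank IgG lanes wouldn't exclude it. But to be the main explanation, the enzyme would have to hold its RNA substrate through two hours of incubation and three washes, on elongation complexes that Triton and physiological salt extract poorly. CMTR1 also has a WW domain that binds the Ser5-phosphorylated C-terminal domain, which offers a simpler explanation. More importantly, your question is which forms accompany CMTR1, and even an RNA-bridged polymerase accompanies it. Tethering would undermine only a claim of direct contact.

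I'd also consider whether the comparison between forms is fair. The antibodies differ in sensitivity, but scaling each to its own input largely cancels that, provided the signals are in the linear range. Polymerase left in the chromatin pellet is absent from both input and eluate, so it limits the conclusion to the soluble pool without creating the enrichment. And since one polymerase can carry several marks, I wouldn't read Ser5 enrichment as meaning that Ser2 phosphorylation is absent.

So I'd accept the result as a preferential association and write: "Endogenous CMTR1 preferentially co-immunoprecipitated with Ser5-phosphorylated RNA polymerase II from Triton-soluble HeLa extracts, relative to the Ser2-phosphorylated and unphosphorylated forms." That fits recruitment early in transcription, and it needs no further control. If you want to add "independently of RNA", split an extract and treat half with RNase, confirming digestion. I'd expect the association to persist. To say "binds directly" from your own data, you'd need purified CMTR1 and phosphorylated C-terminal domain peptides.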